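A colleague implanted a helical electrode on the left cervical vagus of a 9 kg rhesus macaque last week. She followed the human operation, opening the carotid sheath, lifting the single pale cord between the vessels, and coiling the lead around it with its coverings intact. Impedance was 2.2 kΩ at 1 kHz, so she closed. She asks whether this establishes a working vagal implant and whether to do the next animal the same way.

Her reading shows electrical contact, but it cannot say which nerves she enclosed. In rhesus macaques, the sympathetic trunk usually runs beside the vagus and sometimes merges with it, so her single cord could be both.

Next time, she should free about 3 cm and trace the trunk throughout under magnification, suspecting fusion if she cannot find it. A distinct trunk is dissected away. A merged one requires delicately opening the shared adventitia or epineurium and parting the nerves without injuring fascicles. The trunk must finish outside every coil.

Before closing, with the animal breathing spontaneously under propofol, she should deliver 30-second biphasic trains at 30 Hz and 100 µs per phase, with at least 30 seconds of rest on either side. Working upward from 0.2 mA, she should seek a repeatable fall in respiratory rate exceeding 20%, usually near 1 mA, with little cardiac change. Tachycardia calls for inspection, reseating, and retesting, although evidence for that sign is thin.

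Last week's implant remains unverified. Awake capnography from two weeks can show a response, but cannot exclude sympathetic capture.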